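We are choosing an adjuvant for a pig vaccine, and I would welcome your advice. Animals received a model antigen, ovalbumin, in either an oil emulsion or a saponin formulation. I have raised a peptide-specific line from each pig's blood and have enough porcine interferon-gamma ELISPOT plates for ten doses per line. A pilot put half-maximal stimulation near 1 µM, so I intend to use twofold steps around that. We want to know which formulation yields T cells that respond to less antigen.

Spread those ten doses much wider. Each pig's line is a mixture of clones, and an adjuvant might recruit a few exceptionally sensitive ones without changing the rest. Closely spaced doses around the midpoint would measure the majority precisely and miss those few.

1. Use 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM.
2. Test every line at its first doubling, beginning with duplicate wells of 30,000 cells and several peptide-free controls.
3. Commit now to scoring the weakest dose that yields double the control count before subtraction, with at least five extra spots and positive wells at the preceding doses.
4. Compare formulations by Mann–Whitney, counting all lines positive at 0.01 nM as ties. Treat EC50 as supporting information.
5. Check responder frequencies and backgrounds, and normalize each curve to its top. An adjuvant that merely produces more responding cells also improves the score, but that advantage disappears from the normalized curves.

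The evidence behind this plan is slight and comes from human cells, so retest several pigs' lines before choosing.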